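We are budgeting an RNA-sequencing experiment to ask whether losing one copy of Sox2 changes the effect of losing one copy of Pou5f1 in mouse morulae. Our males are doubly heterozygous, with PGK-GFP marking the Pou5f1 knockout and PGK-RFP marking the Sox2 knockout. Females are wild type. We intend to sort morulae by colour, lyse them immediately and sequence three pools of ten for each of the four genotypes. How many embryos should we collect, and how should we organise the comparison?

Change how you assign genotypes before ordering animals, because morula colour will probably reveal only the Pou5f1 allele. PGK reporters can follow their host gene's strong zygotic expression, which begins around the 8-cell stage for Pou5f1 but only in blastocysts for Sox2.

1. Predict detection separately for each locus. Use p = t × d, where t is transmission probability, here 0.5, and d is the fraction of carriers detectable. Ignore maternal stores and trace expression when judging onset. In morulae, start with pG near 0.5 and pR near zero.

2. Calculate the classes. These loci are unlinked, so green only is pG(1 − pR), red only is pR(1 − pG), both is pG × pR, and dark is (1 − pG)(1 − pR). Expect half green and half dark. About half of each group would lack one Sox2 copy, mixing the very genotypes you want to compare. Collecting more embryos cannot fix that.

3. Measure d in a pilot. Follow individual embryos beside noncarriers, then genotype them. The timing evidence is qualitative and comes from two loci with different cassettes, so your fluorophores may shift the useful window.

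4. Choose the collection stage. If blastocysts can answer your question, sort when both colours separate cleanly, provisionally at embryonic day 4.5. If you need morulae, lyse them individually with a protocol that recovers DNA and RNA, and genotype before pooling.

5. Check any colour sort. Each colour should appear in about half the embryos, and a shortage of red suggests hidden Sox2 carriers. Immunostain spare positive and negative embryos for the target proteins, remembering that heterozygotes still make them.

6. Budget for four equally likely genotypes. Collecting 120 usable embryos gives 30 of each only on average, so allow roughly 160, plus the pilot and handling losses.

7. Compare verified, stage-matched pools, balancing collection days across genotypes. Fit an effect for each allele and their interaction, which addresses your question.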